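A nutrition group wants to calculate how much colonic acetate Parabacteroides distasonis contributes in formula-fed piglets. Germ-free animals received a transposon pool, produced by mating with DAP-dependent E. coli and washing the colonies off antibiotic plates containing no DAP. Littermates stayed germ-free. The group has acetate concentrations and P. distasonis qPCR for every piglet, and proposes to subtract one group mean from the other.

Washing whole plates also collects any surviving E. coli donor, which usually shares the antibiotic resistance and can outlast DAP starvation. If it colonises, then:

Acetate difference = recipient effect + donor effect + interaction.

Subtraction therefore isolates the recipient only when the other terms vanish, which recipient qPCR cannot establish. Test for donor by incubating inoculum aerobically with and without DAP, and by sequencing colonic DNA regardless, with negative and donor-spiked controls. If donor markers and culture confirm it, repeat the measurement using a verified donor-free pool before assigning the acetate.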